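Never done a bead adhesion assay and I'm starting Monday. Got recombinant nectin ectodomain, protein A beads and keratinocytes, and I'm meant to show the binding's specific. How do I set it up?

Coat the beads with nectin, let them bind to keratinocytes, and show that binding exceeds a control and falls when you block the partner. First check that your ectodomain has an Fc tag that binds protein A, such as human IgG1. If it is only His-tagged, you'll need a capture antibody or different beads.

Seed cells on coverslips to reach 50 to 70% confluence on Monday, since mature junctions hide nectins. These are reasonable starting conditions for beads of about 3 to 5 µm:

- Wash 10 µL of beads and rotate with 2 to 5 µg nectin-Fc in 200 µL PBS with 0.1% BSA for an hour. Coat control beads with equimolar Fc alone.
- Saturate the remaining protein A with excess Fc, then wash three times, so it won't capture your blocking antibody.
- Pipette well to disperse, and add about 10 to 20 beads per cell in serum-free medium with 0.5% BSA for 30 to 45 minutes at 37°C.
- Wash gently three times, fix in 4% paraformaldehyde for 10 minutes, and stain with DAPI.
- Count beads per cell in ten random fields on coded coverslips, scoring clumps separately.

Run nectin beads, Fc beads, and nectin beads on cells pretreated for 30 minutes with either a blocking antibody (10 to 20 µg/mL) or its isotype control. Target the partner, which is usually nectin-1 if your beads carry nectin-3 or nectin-4. Without a blocking antibody, compete with soluble ectodomain at around 50 µg/mL. Partner knockdown takes longer but gives stronger evidence.

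Use Monday to compare just nectin and Fc beads in duplicate and settle the washing. If both stick, increase the BSA and washes. If neither does, check the coating on a gel and try sparser cells. Then run the full set on three separate days.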